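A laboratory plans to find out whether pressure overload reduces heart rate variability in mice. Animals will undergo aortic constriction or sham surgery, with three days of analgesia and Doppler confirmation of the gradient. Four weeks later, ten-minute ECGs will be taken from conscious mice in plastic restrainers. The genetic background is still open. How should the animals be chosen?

Anaesthetic and painkillers are familiar confounders, but both will have cleared long before week four. The harder issue is that a decrease is being sought under conditions that may cause a decrease themselves. Where the act of measuring brings a response close to its lowest attainable value, a second influence in the same direction adds little, however important it is biologically.

The restrainer supplies the first influence here, and the overloaded heart the second. In a susceptible strain the groups would converge, and constriction would wrongly appear to spare autonomic function.

For constriction this remains a suspicion, drawn from infarction, where results themselves vary by laboratory. Restrained C57BL/6 mice can have too little variability for an infarct to lower appreciably, probably because of sympathetic predominance. C57BL/6 × 129 F1 hybrids can begin three to four times higher and decline by 60–80%.

The laboratory should therefore choose from baselines taken in its own restrainers. It should record both backgrounds for ten minutes after the planned acclimatisation, looking for severalfold higher SDRR and RMSSD in hybrids. It should repeat the recording ten minutes after intraperitoneal atropine (0.5 mg/kg) with propranolol (1 mg/kg). The strain gap should close; a fall in RMSSD alone is insufficient, since that occurs in both. If hybrids pass, they should be ordered with a margin for deaths. Infarction costs about half of them, but the margin for constriction must come from a small surgical pilot.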